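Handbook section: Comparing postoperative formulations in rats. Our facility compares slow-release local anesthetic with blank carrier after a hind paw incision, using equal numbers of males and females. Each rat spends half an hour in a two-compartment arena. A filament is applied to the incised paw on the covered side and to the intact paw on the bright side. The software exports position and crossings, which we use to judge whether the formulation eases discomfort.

1. Plot each rat's percent time on the bright side in six five-minute bins. Session totals can match even when only one sex learns avoidance.

2. Score each shift as bin six minus bin one, which separates learning from starting preference.

3. Fit a repeated-measures mixed model with treatment, sex, bin and their interactions. A sex-by-bin interaction argues against pooling, although small groups can miss it.

4. Most importantly, validate carrier males and carrier females separately. Each should favor the covered side overall while moving progressively out of it. Inspect the mean shift, its confidence interval and the number of rats rising, because treatment can only reduce avoidance that exists.

5. Show any failing sex's data and label its drug result inconclusive. Combine sexes only if both pass and respond similarly, since including one without avoidance can halve the effect.

6. Where controls pass, estimate the drug-minus-carrier difference in shift with a confidence interval. Significance in controls alone does not demonstrate a difference.

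7. Review crossings and withdrawal thresholds, because impaired movement or numbness can also reduce avoidance.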